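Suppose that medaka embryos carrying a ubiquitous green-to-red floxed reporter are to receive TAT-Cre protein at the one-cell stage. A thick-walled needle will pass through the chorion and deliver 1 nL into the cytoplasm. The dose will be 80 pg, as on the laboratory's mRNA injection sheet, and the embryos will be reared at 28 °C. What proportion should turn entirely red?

The tough medaka chorion might seem likely to keep the enzyme out, but the needle bypasses it.

More important is that an amount chosen for a template is being applied to its product. A cell makes many protein molecules from each message, whereas ready-made protein can only dwindle. A mass that is ample in the first form may therefore be inadequate in the second.

Here, 80 pg is all the Cre the embryo will ever have. In zebrafish, such a dose gives no visible recombination, probably for this reason. We should suspect that few medaka, if any, will turn red, and that a sound reporter could be blamed.

The zebrafish requirement is about 1 ng of TAT-Cre, which leaves roughly two thirds of carriers healthy and fully converted. Half that gives mostly mosaics, while clear toxicity appears at 10 ng. These figures need checking in medaka, so inject 1 nL at 0.5, 1, 2 and 5 µg/µL, keeping uninjected and mock-injected siblings. Count an embryo as converted only if it is evenly red with no green remaining, and adopt the dose that yields the most healthy, converted fish per carrier injected.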